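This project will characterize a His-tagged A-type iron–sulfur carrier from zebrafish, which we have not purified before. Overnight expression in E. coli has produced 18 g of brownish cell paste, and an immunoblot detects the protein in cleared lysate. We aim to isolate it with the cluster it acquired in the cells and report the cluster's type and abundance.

We will halve the paste and purify one portion in air and one anaerobically, using identical buffers. Relying on the glovebox alone could lose the protein: it suits mouse ISCA2, but tagged mouse ISCA1 can precipitate there while remaining soluble and loaded in air. Findings differ among laboratories, so we will test our construct directly.

UV-visible spectra will be examined first, with Mössbauer or resonance Raman follow-up if ambiguous. Iron and sulfide totals cannot decide the matter, because oxygen can convert or relocate a cluster without removing it.

- Differing spectra will make anaerobic purification our default.
- Matching spectra will lead us to the route recovering more cluster. For one [2Fe–2S] per dimer, recovery equals moles of soluble monomer × occupancy / 2, taking occupancy as the lower of iron and sulfide per monomer.
- Success only in air will require whole-cell Mössbauer comparison of induced and uninduced ⁵⁷Fe-labeled cultures. That identifies the form in E. coli, which may differ from that in fish.

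Transfer assays will exclude oxygen in every case.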